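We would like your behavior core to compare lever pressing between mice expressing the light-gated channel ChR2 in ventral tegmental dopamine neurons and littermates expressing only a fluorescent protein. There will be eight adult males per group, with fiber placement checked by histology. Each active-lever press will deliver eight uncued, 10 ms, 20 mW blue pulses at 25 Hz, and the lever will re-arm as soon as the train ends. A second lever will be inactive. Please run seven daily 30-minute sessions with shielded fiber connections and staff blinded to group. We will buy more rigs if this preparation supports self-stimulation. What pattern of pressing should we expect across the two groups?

Brief bursts of activity in ventral tegmental dopamine neurons are strongly reinforcing in mice. Eight pulses at 25 Hz last about 0.3 seconds and resemble a natural burst. The 30 ms dark intervals allow most ChR2 channels to close, so sustained depolarization block is unlikely. Immediate re-arming may cause some missed spikes during rapid pressing, but reinforcement does not require a spike on every pulse.

Heating deserves a calculation because 20 mW is fairly bright. Each train provides 80 ms of light, or 1.6 mJ. Even uninterrupted trains would average only about 5 mW, and one press every two seconds would average 0.8 mW. At realistic rates, warming should be local and amount to a fraction of a degree. Controls receive the same light per press, so any effect of heat or visible glow would appear in them too, and shielding further limits the chance that the flash itself rewards pressing.

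Without a cue, learning might begin slowly. However, stimulation follows the press immediately, which makes the responsible action easy to identify, and seven sessions allow 210 minutes for exploration and acquisition. Eight mice per group would be few for a subtle effect, but that number gives about 80 percent power for a difference of 1.5 standard deviations. A severalfold separation in pressing should exceed this, and histology can identify a poor responder with a misplaced fiber. The inactive lever will distinguish directed responding from general activation.

The ChR2 mice are very likely to develop a strong active-lever preference within the first few sessions, rising toward hundreds of presses per session or more, with considerable variation among animals. Their inactive-lever pressing should remain low. Fluorescent-protein controls should press both levers infrequently, with little preference and no comparable rise across days. This preparation should support self-stimulation, and the sessions can be run as proposed.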